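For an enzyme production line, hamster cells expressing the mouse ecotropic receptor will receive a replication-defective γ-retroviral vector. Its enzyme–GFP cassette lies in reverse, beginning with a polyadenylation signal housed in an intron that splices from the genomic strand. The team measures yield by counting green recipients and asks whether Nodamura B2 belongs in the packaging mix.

Green counts reflect packaged genomes, whose supply falls when complementary transcripts pair. B2 softens that loss, but this intron already prevents it by truncating the reverse transcript. Subtract the benefit and only B2's possible harm remains, so package without it. Because the penalty is sparsely documented, check it with three or more paired batches, using empty plasmid as filler.

The design also requires correct splicing and producers free of spliced copies. Persistently weak yields therefore suggest rival splice sites around the packaging signal or, under a VSV-G envelope, progeny transducing the producers.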